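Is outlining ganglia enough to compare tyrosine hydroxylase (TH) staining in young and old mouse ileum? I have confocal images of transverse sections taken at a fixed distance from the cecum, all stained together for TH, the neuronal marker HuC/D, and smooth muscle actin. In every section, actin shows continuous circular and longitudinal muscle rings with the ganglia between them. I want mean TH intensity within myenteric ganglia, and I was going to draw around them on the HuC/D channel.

Yes, that approach is appropriate for these sections.

Region selection takes more work when you average TH over the wall of a cleared gut segment. The outer muscle can come away with the myenteric plexus, leaving submucosa that passes for the normal surface. That loses signal, while bright nerve bundles from the mesentery add signal if the outline catches them. In that setting, you would inspect a 3D surface reconstruction, keep only wall with both plexuses complete, and cut away the bundles.

Your actin stain settles the matter. The myenteric plexus lies between the two muscle coats, and both run all the way around every section, so the layer has not peeled off. Outlines confined to those ganglia also cannot catch bundles lying against the outside of the gut. You have no need for a reconstruction.

You can proceed in the usual way.

1. Have a colleague rename the images so that you are blind to age.
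2. Confirm that acquisition settings match and that the TH channel is not saturated.
3. Outline the ganglia on HuC/D using the same rule in every image. Keep those with faint TH, since weak staining in intact tissue may be the biology you are looking for.
4. Transfer the outlines to the original TH channel, and apply any background correction in the same way throughout.
5. For each mouse, divide the summed TH intensity by the total outlined area.
6. Compare the age groups with the mouse as the unit of analysis.

Be careful when you word the conclusion. A lower mean could reflect fewer axons or less enzyme in each axon. If you want to say that fiber density changes with age, measure fiber length within the same outlines as well.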